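Optical coherence tomography is used to find structural damage inside the eye. Conventional instruments detect only one polarization of light, which collagen alters, so intact tissue can resemble a gap in slice after slice.

Antibody staining locates proteins, yet two different antibodies can both miss a repeat protein in mouse sections, possibly because its shape conceals it. Denatured extracts reveal it. In each case, several observations share one way of failing.

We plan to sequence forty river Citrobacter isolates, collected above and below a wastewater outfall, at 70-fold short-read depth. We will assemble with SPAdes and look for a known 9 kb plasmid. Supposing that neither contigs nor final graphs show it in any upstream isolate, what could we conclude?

Both outputs descend from one simplification, so their agreement cannot reveal its mistakes. They correspond to the adjacent slices or paired stains, and could make a plasmid found on both sides seem confined downstream.

So far, we could claim only "not detected in the assembly". With E. coli, SPAdes can remove every trace of a plasmid that the reads could reconstruct, and Citrobacter may be affected too. Before claiming more, examine the reads, our equivalent of the extract:

1. Align trimmed reads to the plasmid and assembly jointly.
2. Set breadth and relative depth thresholds using confirmed carriers and negatives, discounting coverage confined to mobile elements.
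3. If adequately deep reads lack plasmid-specific coverage, report "not detected in the reads", which still allows loss before sequencing.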